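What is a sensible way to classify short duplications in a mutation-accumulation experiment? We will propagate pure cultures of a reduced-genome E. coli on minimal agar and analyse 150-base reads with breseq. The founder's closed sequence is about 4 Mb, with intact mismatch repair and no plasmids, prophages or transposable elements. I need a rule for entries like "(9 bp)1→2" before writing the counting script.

With any length deduced from short reads, ask whether something longer could leave the same trace. In some genomes it can. An insertion sequence copies its target as it lands, and breseq may show that duplication alone, probably because the element's own reads match older copies. Taking the entry literally then turns a transposition into a small indel.

This requires an element available to move. Your founder contains none, and pure culture provides no donor.

Have the script record each such entry as one tandem duplication, within the small-insertion class. Your example adds nine bases. In coding sequence, label added lengths divisible by three as in-frame and the others as frameshifts, then count them along with your remaining indels.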